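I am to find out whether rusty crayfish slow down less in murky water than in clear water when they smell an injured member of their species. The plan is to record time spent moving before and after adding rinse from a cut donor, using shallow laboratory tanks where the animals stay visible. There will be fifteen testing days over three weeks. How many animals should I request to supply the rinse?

The usual answer is fifteen, one killed each morning, because freezing supposedly inactivates alarm cue. That could waste animals. In northern crayfish, cut-site rinse still reduces movement after about a month at −20°C, even when then diluted to one donor per 10 L. But labs disagree about frozen cue, and it isn't established for my species, so I need a pilot.

I'll pool filtered rinse from three donors of mixed sex, at 100 mL each, and freeze daily portions immediately. After three weeks, I'll compare thawed rinse, fresh rinse and water, diluting both rinses a hundredfold and adding 20 mL per 10 L of tank water within 3.5 hours. Each animal gets its own baseline, with food odour before both periods.

Why would the cue work after freezing? The cause is unknown. Compounds in the rinse might protect it, or much might be destroyed while enough remains.

I'll budget for daily donors plus the pilot, and switch to a frozen batch only if thawed rinse equals fresh and beats water.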